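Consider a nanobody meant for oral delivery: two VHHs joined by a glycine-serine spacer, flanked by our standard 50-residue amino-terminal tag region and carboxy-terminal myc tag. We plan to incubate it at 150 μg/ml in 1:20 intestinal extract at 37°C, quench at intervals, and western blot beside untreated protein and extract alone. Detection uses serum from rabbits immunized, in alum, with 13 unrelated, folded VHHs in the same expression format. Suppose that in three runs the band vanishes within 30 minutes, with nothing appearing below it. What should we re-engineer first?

We should re-engineer nothing yet, because the VHHs may have survived unseen. Our 13 immunogens shared the same flexible tags, which remain recognizable on a denaturing blot, whereas many antibodies against folded VHHs need conformational epitopes. The serum could therefore be detecting mostly tags. Intestinal proteases should clip these quickly, and even fully active cores would then leave an empty lane. We will first blot equimolar tagged and tag-free protein, and examine the digests by Coomassie staining or mass spectrometry for cores of roughly 13 or 28 kDa, alongside a tag-independent binding assay. Surviving monomers would point us to the spacer, while loss of the cores would justify stabilizing the VHHs themselves.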